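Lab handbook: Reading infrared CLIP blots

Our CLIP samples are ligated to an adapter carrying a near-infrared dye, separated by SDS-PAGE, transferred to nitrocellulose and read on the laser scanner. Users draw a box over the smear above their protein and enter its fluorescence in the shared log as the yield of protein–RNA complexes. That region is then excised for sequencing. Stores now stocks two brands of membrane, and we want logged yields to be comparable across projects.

1. Process equal amounts of UV-treated and untreated cells. The dye reports RNA whether crosslinked or not, and nitrocellulose can retain both, so raw fluorescence can overstate yield.
2. Divide each pair between the brands, because retention depends on the product.
3. Scan with identical, unsaturated settings so that lanes are comparable. Box the excision region and subtract local background.
4. Log untreated divided by treated fluorescence, which approximates the UV-independent fraction. A little under a tenth is plausible, and sometimes it reaches a fifth or more. These expectations rest on limited evidence from biotin labelling, so rely on your own readings.
5. Follow up fractions above roughly 0.2. An untreated lane that dims on the other brand implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery.
6. Search input libraries for foreign sequences separately, since the brand carrying less RNA itself may trap more sample RNA.
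7. Sequence from both brands before abandoning either. If input-normalized enrichments match as closely as replicates, as they generally do, distortion is unlikely. Without input normalization, that reassurance may not apply.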